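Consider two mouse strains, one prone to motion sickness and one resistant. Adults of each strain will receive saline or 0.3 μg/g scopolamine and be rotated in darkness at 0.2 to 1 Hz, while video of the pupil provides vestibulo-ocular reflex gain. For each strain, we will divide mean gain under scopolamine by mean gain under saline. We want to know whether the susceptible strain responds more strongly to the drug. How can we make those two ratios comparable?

Every gain value from a video tracker comes from frames in which the pupil was small enough to locate. Each ratio therefore needs good tracking under both injections. The usual pilocarpine drops appear not to provide that after scopolamine, though this is known only through informal accounts. If frame loss differs between strains, the ratios could differ for reasons unrelated to the reflex.

Next, write measured gain as baseline gain × scopolamine factor × eye-drop factor. Expect the scopolamine factor to be roughly one half at these frequencies. The eye-drop factor is unknown, and it can cancel from the ratio only if both groups receive the same drops.

These two requirements lead to the procedure:

1. Plan on pilocarpine plus brimonidine 0.2%/timolol 0.5% for all four groups. This allows dark tracking in adult mice given saline or this scopolamine dose.
2. Pilot a few scopolamine-treated mice of each strain, using your normal pilocarpine and the least brimonidine/timolol that covers the eye. Log pupil diameter and lost frames for a complete session, along with alertness and temperature, because drops can be absorbed systemically.
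3. On a different day, give those mice scopolamine with pilocarpine alone.
4. Compare gain under both preparations in a few saline mice. Use separate days and balanced order, since a second test in one session lowers gain by around a tenth.

Why would pilocarpine fail in the first place? It constricts the pupil through muscarinic receptors, and scopolamine blocks them, whereas reducing adrenergic dilation does not require them. That is a plausible cause, but the standard pilocarpine dose or timing may simply fall short.

If pilocarpine alone tracks well throughout in both strains, use it everywhere. If the combination reduces control gain, alertness or temperature, adjust the dose and repeat the pilot. Otherwise, give all four groups the combination and compare the ratios.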